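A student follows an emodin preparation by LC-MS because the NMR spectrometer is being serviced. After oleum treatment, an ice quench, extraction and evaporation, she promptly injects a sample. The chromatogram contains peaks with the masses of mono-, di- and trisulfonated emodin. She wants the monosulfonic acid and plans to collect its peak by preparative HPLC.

**Does this chromatogram set her maximum yield?**

No. Sulfonation is reversible, so the heavier products can still become her target. Collecting now wastes them.

**What should she do first?**

She should stir the whole acidic crude in acetonitrile/hexane at room temperature, analyzing every phase after one and three hours. An internal standard will show whether the m/z 349 anion really increases.

**Will a disulfonated isomer remain to be separated?**

Essentially none will. Both higher sulfonation levels converge on one monosulfonic acid within about three hours. Other substrates are untested and need their own monitoring.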